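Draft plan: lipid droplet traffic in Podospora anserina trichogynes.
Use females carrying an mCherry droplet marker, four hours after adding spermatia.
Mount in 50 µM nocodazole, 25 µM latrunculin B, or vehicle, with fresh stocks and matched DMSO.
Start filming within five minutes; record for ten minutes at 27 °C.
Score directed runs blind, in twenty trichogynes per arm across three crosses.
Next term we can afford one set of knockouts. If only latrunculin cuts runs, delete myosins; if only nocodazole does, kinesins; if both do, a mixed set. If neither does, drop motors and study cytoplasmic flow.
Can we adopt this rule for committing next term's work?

Every branch of the rule that involves an ineffective drug assumes that the drug removed its filament system during filming. The whole observation ends within about fifteen minutes of mounting, and nothing in the plan shows that either target is lost from trichogynes in that time. Fresh stocks guard against degraded compound, and matched DMSO controls for solvent, but neither establishes entry through a fungal wall or disassembly of existing filaments.

Latrunculin often acts within minutes, although it works by sequestering monomers and so depends on filament turnover. Nocodazole sensitivity varies among fungi, and stable microtubules can persist. The concentrations are substantial and may well suffice, but that cannot be assumed for these specialized hyphae. Blind scoring of twenty trichogynes per arm across three crosses handles bias and biological variation, yet would reproduce a failed treatment just as faithfully as a true negative.

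The consequences are greatest if neither drug cuts runs, because motors would be abandoned when their tracks might have been intact throughout. A single positive is vulnerable too. If latrunculin works and nocodazole fails to act, transport involving both systems would be assigned to myosins alone. Even with both drugs effective, droplets able to use either track might keep moving under each separate treatment, giving another false argument for flow.

Longer incubation alone would not prove disruption, and arrested growth in vegetative hyphae would say little about filaments in trichogynes. The informative evidence is the state of the tracks in the cells being scored, which costs little compared with a term of knockouts.

The rule should therefore be adopted only with two safeguards. First, image microtubules and actin, by reporters or staining, in trichogynes under the same mounting conditions at the start and end of the filming window. If both drugs clear their targets, proceed; if either fails, adjust exposure or change inhibitor until it does, and score runs then. Second, if neither verified treatment cuts runs, apply them together, choosing the mixed knockout set if runs fall and turning to cytoplasmic flow only if they persist.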